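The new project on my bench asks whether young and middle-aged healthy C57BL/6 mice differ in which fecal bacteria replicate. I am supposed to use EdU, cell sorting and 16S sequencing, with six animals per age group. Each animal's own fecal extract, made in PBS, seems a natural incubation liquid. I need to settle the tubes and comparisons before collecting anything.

The extract looks gut-like, but by itself it gives essentially no labeling, so both age groups would leave me with empty gates. I need one volume of reduced BHI with hemin for each volume of extract. That mixture labels almost as well as broth, although I cannot claim it is closer to the gut.

For each mouse, I will dilute washed cells 1:10 into the mixture and incubate anaerobically at 37°C for three hours, with 20 µM EdU in one tube and none in its partner. Both get 40% ethanol fixation, a click with 5 µM far-red azide, a wash and SYBR Green. Background-subtracted positives divided by all DNA-stained cells will give me the fraction I need to schedule sorting.

Besides the positives, I must sequence starting material, unsorted incubated cells and sheath fluid. Composition will differ after incubation, so fresh feces make the wrong baseline. A taxon missing from the positives could also be growing without labeling.

I will calculate enrichment against each mouse's own incubated community and compare those values between ages.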